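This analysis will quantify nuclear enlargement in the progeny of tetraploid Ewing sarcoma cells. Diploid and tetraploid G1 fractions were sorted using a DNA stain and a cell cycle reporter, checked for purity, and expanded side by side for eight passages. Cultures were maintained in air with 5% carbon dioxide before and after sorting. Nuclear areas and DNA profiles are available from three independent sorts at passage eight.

A quick ratio against sorted diploids could understate enlargement if those diploids had been through severe hypoxia, because their nuclei can enlarge over later passages. These cultures had normal oxygen throughout, so that concern does not apply. The diploid fraction is already a never-exposed, passage-matched reference, and we will use it as usual. Within each sort, we will calculate log2(area / diploid median) and plot both fractions in common bins. We will report the median ratio and the proportion above the diploid 95th percentile, treating each sort as one replicate.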